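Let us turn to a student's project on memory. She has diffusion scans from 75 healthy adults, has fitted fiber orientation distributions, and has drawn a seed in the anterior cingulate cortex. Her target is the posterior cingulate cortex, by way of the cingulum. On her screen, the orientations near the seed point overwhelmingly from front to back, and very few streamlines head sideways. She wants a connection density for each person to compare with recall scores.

Begin by comparing the direction of the pathway you want with the direction of the dominant bundles, because that decides whether ordinary tracking will serve you.

You may remember that cingulate seeds can give trouble. Fibers bound for the insula or ventrolateral prefrontal cortex travel sideways across the cingulum, forceps minor and anterior thalamic radiation. Those large bundles can capture the streamlines and make the lateral connections seem absent. In that case, we consider dividing each direction's amplitude in the crossing region by its standard deviation across people, to favor weak but consistent orientations. The evidence for that is limited, and it is untested with multi-tissue deconvolution.

But look at where our student is going. She wants the cingulum itself. The strong front-to-back signal is the very pathway she is measuring, and the shortage of sideways streamlines does not affect her question. Reweighting could even draw streamlines off her route. So she keeps her orientation distributions unchanged and works in the normal way.

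First, she checks the motion and distortion corrections, and the alignment between the diffusion and structural images. Second, she segments the tissues and defines the seed and target by the same rules in every person. Third, she runs anatomically constrained probabilistic tracking, holding the seeding, step size, curvature limit and cutoff constant across participants. Fourth, she keeps the streamlines that join the two regions within one hemisphere, discarding any that stray across the corpus callosum. Fifth, she looks at the bundles, which should arch just above the callosum within the cingulate gyrus. Sixth, she divides the number retained by the number launched, so that everyone is on the same scale.

Finally, she relates that measure to recall, allowing for age, head motion and region size. She should remember that streamlines are not axons, but the standard analysis is the right one for her project.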